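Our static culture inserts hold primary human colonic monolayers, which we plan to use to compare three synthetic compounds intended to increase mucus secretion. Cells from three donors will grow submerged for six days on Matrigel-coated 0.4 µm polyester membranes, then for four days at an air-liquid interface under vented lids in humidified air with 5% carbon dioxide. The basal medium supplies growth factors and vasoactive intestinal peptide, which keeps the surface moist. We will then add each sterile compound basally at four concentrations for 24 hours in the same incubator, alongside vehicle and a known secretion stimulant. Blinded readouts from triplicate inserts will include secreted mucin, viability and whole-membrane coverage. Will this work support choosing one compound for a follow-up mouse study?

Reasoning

More mucin above the cells could mean secretion, but it could also mean that a compound has ruptured goblet cells and spilled their contents. Damage extensive enough to produce a large rise should reduce viability or leave gaps, and both are measured. Four concentrations also help show whether the rise occurs below the toxic range, so I don't expect injury to pass for efficacy.

Drying could concentrate mucus or kill patches of epithelium once the apical medium is removed. Here the air is humidified, the cells are fed from below, and vasoactive intestinal peptide drives chloride and water onto the surface. Dosing takes place in the same incubator, so there is no new evaporative stress, and whole-membrane imaging would catch any uneven loss.

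Might that peptide hide a real effect by already driving secretion to its limit? It is present in every group, and the known stimulant tests directly whether the cells can release more than they do with vehicle. A ceiling would therefore be visible and wouldn't be mistaken for three inactive compounds. Poor access seems unlikely too. Pores of 0.4 µm are hundreds of times wider than a typical small molecule, which diffuses across a thin coating in minutes, well within the 24-hour exposure.

Finally, one unusually responsive culture could create a false winner. Triplicate inserts show the technical scatter, while each donor receives all three compounds, so baseline differences between people drop out of the comparison. Three donors won't resolve a near tie, but they can reveal a sizeable, consistent, dose-related advantage. That is enough for selecting a candidate whose performance in an animal will be tested next.

I think this work will support choosing a compound for the mouse study, and I am fairly sure the existing controls cover the plausible ways of being misled. Run the comparison as you have described it.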